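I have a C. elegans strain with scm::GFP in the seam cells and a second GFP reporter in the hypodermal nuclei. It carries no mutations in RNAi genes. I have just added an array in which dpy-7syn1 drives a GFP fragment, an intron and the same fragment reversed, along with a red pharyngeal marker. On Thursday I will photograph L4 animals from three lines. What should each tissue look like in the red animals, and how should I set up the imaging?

The brightness of each nucleus depends on how much reporter mRNA escapes silencing in that cell. Your hairpin is made only in the hypodermis, because dpy-7syn1 lacks the native promoter's weak activity in dividing seam cells.

Expect hypodermal GFP to be faint or absent in most carriers, and the seam to stay about as bright as in non-carriers. Systemic RNAi makes it tempting to predict that both will go dark, but this design can leave the adjacent seam visibly untouched without a transport mutation.

1. Set a separate exposure for each tissue on non-red L4 siblings.
2. Keep those settings for carriers. Exposing longer to find residual hypodermal signal can saturate the seam.
3. Score both tissues in every animal as absent, reduced or unchanged.

The evidence for seam sparing is limited and qualitative, and other labs see spread from other tissues, so check all three lines. If the seam dims, retest in a sid-1 mutant. Restored signal indicates transport, while continued silencing suggests promoter leakage.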